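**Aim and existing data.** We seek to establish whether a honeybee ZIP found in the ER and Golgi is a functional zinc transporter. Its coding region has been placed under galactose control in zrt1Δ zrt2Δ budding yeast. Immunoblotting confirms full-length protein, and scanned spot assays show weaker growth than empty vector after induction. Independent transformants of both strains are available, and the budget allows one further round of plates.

**Primary test.** Both strains will be induced with and without the intracellular chelator TPEN, at 20 µM or less if controls struggle. Organellar ZIPs may inhibit even uptake-deficient yeast through surplus cytosolic zinc, which chelation should relieve. Added zinc takes lower priority because worsening could reflect unrelated stresses.

**Endpoint.** We will subtract the ZIP strain's untreated spot density from its TPEN-treated density. Rescue requires a reproducibly positive value as well as a narrower gap to vector.

**Reporting.** Given the sparse precedent, rescue will be called only "consistent with zinc transport into the cytosol," pending zinc add-back. Otherwise, transport remains unresolved.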